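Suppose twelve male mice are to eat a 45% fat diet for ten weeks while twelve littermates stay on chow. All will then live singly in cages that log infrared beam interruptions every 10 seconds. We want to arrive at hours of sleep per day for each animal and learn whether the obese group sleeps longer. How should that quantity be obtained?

Most people would first add up every run of four or more empty bins, since 40 seconds without a beam break is a validated sign of sleep in healthy lean mice. Consider what that sum contains:

Scored sleep = true sleep + wake scored as sleep − sleep scored as wake.

Call the last two terms together the net error, and subtract lean from obese:

Scored difference = true difference + difference in net error.

The score therefore gives the true difference only if both groups share the same net error, which validation in lean mice cannot establish. In practice, diet-induced obese males sleep one to two extra hours daily by EEG, and beam scoring fails to recover that excess, with cutoffs of 20, 30 or 50 seconds too. Whether the errors differ or sparse beam cages change sleep itself is unsettled. Either way, a scored difference of zero does not establish equal sleep.

EEG/EMG separates sleep from motionless wake, so it needs no assumption about movement. Record it from both groups in identical housing, sum each mouse's sleep epochs per 24 hours, and compare those totals. Report the beam interruptions as locomotor activity.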